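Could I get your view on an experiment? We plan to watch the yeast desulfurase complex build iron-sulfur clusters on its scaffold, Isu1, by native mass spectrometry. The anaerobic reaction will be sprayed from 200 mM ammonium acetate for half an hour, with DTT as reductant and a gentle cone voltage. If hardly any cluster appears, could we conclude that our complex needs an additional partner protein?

Not yet, because your proteins will be working among thousands of times as many molecules of something chosen for the instrument's convenience. Weak effects add up at that abundance. A mild detergent included to keep a protein soluble, for instance, can make it unfold at a much lower temperature, probably by binding its greasy surfaces.

Your abundant additive is acetate. If it slows the enzyme, you could go hunting for a partner to explain a defect that the buffer created.

With bacterial IscS and IscU, ammonium acetate does inhibit assembly, by an unproven mechanism. The working substitute is 200 mM ammonium formate at pH 8.0, although that too is slower than Tris/NaCl. For yeast this is only a suspicion, so follow assembly anaerobically at 456 nm in acetate, in formate and in 50 mM Tris, 150 mM NaCl, all at pH 8.0. Poor assembly even in Tris would keep your partner idea alive. Otherwise, spray from whichever volatile buffer preserves more activity.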